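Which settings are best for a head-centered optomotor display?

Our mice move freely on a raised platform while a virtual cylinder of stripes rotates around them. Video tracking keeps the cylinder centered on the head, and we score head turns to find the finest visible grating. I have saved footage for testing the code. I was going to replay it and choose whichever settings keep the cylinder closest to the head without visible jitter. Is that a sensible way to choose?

Replay leaves out the thing that matters most, which is the mouse's reaction to the display. Moving the center quickly makes stripes swell on one wall, much as an approaching object would. A live animal may recoil, drag the cylinder along, and recoil again. Your test would favor the fast settings that encourage this cycle, which could make acuity look worse.

Add lag on purpose. Place the center at the average head position over the preceding 0.7 seconds or so, which is about 20 frames at 30 Hz. Apply this only to the center, leaving rotation and scored head angles alone. Avoid the One Euro filter, since it smooths least during a sudden movement. A dead zone also passes big jumps.

Next, put real mice on the platform and plot head and center positions together. If shifts and abrupt movements keep triggering each other, widen the window a little and try again. Once they stop, lock the setting for all groups.

The resulting stripe-size error is modest on a small platform and disappears when the animal rests. Filter choice here rests on limited observation, so let those plots decide the final window.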